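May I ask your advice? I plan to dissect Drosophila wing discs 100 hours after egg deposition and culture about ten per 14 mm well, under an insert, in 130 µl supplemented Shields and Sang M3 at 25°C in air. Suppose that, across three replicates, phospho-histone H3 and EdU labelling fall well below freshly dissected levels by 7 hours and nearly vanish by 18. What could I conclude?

Both markers fall, so S phase and mitosis are declining together, and poor EdU uptake alone can't explain it. Discs in the larva would still be dividing at 107 hours, so the early drop isn't simply age. Could oxygen be responsible? Your medium is roughly 0.85 mm deep, so ten discs shouldn't exhaust it, though levels inside the tissue could differ from those in the larva. That would matter if you blamed the medium specifically, but air is part of the culture system you're testing. You can conclude that these conditions fail to sustain normal proliferation for even 7 hours, and that it has essentially stopped by 18.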